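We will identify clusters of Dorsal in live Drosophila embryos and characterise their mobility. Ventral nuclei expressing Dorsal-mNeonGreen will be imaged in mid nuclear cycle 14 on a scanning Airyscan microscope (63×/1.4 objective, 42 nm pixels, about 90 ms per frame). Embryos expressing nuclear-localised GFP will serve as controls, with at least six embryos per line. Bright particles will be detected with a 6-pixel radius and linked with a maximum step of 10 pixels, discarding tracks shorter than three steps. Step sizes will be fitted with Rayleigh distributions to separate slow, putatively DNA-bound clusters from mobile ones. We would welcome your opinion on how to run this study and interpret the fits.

Imagine that you obtain a clean two-component fit and few GFP tracks, yet the bound fraction is wrong. GFP tests for false clusters, but cannot reveal real ones that you lost.

One possible loss is motion blur. However, a scanning microscope crosses each spot in only part of the frame, roughly 5–10 ms for a field a few hundred lines tall. A cluster diffusing at 0.5 µm²/s moves about 100–140 nm in that time, less than your 250 nm detection radius. Blur should hide free Dorsal while leaving moderately mobile clusters visible.

The full 90 ms matters more for linking, because your maximum step is 420 nm. For diffusion coefficients of 0.1, 0.3 and 1 µm²/s, roughly 1%, 20% and 60% of steps exceed that limit. Three consecutive steps then survive about 98%, 50% and 6% of the time, before losses from defocus. Slow clusters also contribute more steps each. This bias is likely to be substantial for any population above roughly 0.2 µm²/s.

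Chance links could also imitate mobility. Unrelated spots within 420 nm give a mean step near 280 nm, resembling diffusion at about 0.25 µm²/s. GFP should expose much of this if its brightness is matched, but a low spot density would understate the problem.

I would expect you to resolve slow and mobile clusters, but with an inflated slow fraction and an underestimated mobile diffusion coefficient. Fit Rayleigh distributions truncated at 420 nm, repeat with a cropped field at about 20–30 ms, vary the linking limit, and track time-shuffled frames to measure chance links. Correct for nuclear drift and measure localisation error in fixed embryos. Report fractions as fractions of trackable steps, and call the slow class DNA-bound only if it moves like labelled chromatin and diminishes with a DNA-binding mutant.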